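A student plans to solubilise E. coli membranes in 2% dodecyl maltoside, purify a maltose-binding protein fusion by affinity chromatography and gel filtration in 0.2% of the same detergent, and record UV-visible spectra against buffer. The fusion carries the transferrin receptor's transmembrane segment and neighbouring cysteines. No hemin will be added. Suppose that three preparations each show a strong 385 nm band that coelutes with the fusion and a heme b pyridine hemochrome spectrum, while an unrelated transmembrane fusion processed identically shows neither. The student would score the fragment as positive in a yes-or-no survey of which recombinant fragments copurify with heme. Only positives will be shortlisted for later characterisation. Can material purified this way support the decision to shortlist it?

A fragment that copurifies with heme should give just these observations, so the question is whether one that does not could give them too.

The most obvious alternative is that the detergent carries the heme. E. coli membranes contain heme, which is hydrophobic, and 0.2% dodecyl maltoside is about twenty times the critical micelle concentration. Heme-loaded micelles could elute near the fusion, and loosely held heme can absorb near 385 nm. However, the unrelated transmembrane fusion encounters the same membranes, detergent and columns, and shows neither signal. General carryover by micelles, the tag or a membrane anchor should have appeared there as well.

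A contaminating respiratory cytochrome could also supply heme b. Routine contamination should likewise appear in the control, and the likely cytochromes have Soret bands near 410 nm or above, making them a poor explanation for a strong band at 385 nm. Scattering or an unrelated chromophore would not give a heme b pyridine hemochrome, and three preparations make a chance contamination implausible. Since no hemin is added, the signal cannot come from loading the purified protein with excess ligand.

It remains possible that the fragment picks up heme during extraction, or that its cysteines bind heme in a way they would not in the intact receptor in a human cell. The spectra do not establish the ligand, affinity or physiological relevance. Yet in each of those cases the recombinant fragment still copurifies with heme, which is all the survey scores. Those uncertainties belong to the later characterisation for which the shortlist exists.

Material purified this way can support the decision. Given the stated results, the student should score the fragment as positive and shortlist it.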